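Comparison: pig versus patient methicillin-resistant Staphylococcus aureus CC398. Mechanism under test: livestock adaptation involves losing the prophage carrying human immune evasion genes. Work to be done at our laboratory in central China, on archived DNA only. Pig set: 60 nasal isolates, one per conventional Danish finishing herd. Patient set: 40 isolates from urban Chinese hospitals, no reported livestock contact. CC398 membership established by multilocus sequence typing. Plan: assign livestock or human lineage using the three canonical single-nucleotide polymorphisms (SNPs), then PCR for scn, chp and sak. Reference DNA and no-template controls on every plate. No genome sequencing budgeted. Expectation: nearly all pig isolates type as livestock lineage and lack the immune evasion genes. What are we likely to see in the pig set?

Your pig isolates come from conventional Danish herds, where methicillin-resistant CC398 is overwhelmingly the livestock lineage. Pigs in China often carry different staphylococci, but the location of your laboratory has no bearing on what is in archived Danish DNA. Taking one isolate per herd also prevents a single unusual farm from dominating the result.

Could the pigs nevertheless carry the immune evasion genes? The prophage is mobile, so livestock strains can regain it, and workers can introduce human strains. However, its products act mainly on human defences and should offer little advantage in pigs. That allows for an occasional positive, but gives no reason to expect many. Because you score lineage and genes separately, you could also distinguish a livestock strain carrying the genes from a human-lineage introduction.

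A subtler concern is that your expected result is an absence. If the pig DNA had been stored or shipped less well than the patient DNA, failed amplification could resemble prophage loss, and reference DNA would not reveal that. But each extract must also yield SNP calls, so badly degraded or inhibited material should show up as a typing failure. Primer mismatch is unlikely to hide all three genes at once, and your no-template controls address contamination from the reagents. Sequencing is not needed to establish this pattern.

Your two sets also differ in country and in nasal versus hospital sampling, as well as in host. A contrast between them could therefore be consistent with prophage loss during livestock adaptation without showing that the loss caused it. That limits the mechanistic claim, but it does not alter the prediction for the pigs.

You are likely to see what you expect: all or nearly all 60 isolates typing as livestock lineage and lacking scn, chp and sak, with perhaps a rare exception. Go ahead as planned.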